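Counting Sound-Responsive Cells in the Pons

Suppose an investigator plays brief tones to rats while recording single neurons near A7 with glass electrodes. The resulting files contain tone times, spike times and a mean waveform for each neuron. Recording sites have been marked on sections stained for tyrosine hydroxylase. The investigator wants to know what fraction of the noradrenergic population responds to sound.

The fraction depends on which cells enter the denominator. Choosing broad spikes admits ordinary neurons whose whole waveform is slow, while demanding a notch excludes many likely noradrenergic ones. A better marker is a trough that arrives late for the length of the first phase.

Apply the same 0.3–3 kHz filter throughout and display each main peak upward. Measure D2 from onset to the baseline crossing after the peak, and D3 from the same onset to the next trough. The quotient D3/D2 removes overall stretching. Ordinary spikes cluster near 1.5, and values above roughly 1.7 indicate candidates.

Because this boundary rests on little evidence, place it at the gap in a histogram of the quotients before viewing tone responses. If no gap appears, do not impose a division. Retain candidates recorded among tyrosine hydroxylase-positive neurons, since other cells can also have late troughs.

Now divide the number of responsive retained cells by all retained cells, and repeat with borderline units reassigned. Describe the population as putative, because certainty requires labeling the recorded cells.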